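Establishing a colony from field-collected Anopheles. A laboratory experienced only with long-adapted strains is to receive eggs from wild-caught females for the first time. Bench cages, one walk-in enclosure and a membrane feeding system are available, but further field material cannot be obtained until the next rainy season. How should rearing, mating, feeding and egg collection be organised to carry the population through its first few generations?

Plan around mating and blood feeding, the usual bottlenecks, and keep numbers high.

1. Request eggs from at least 50 to 100 females, shipped on damp paper in several batches. Hatch them promptly, and pool families only after confirming species, by PCR where necessary. House them away from established strains.
2. Rear at 27 °C, with about 200 larvae per litre of dechlorinated water and small daily feeds of ground fish food.
3. Hold adults at 75 to 80% humidity with 10% sugar and a 12-hour day, including 30 to 60 minutes of dusk. Put most in the walk-in with a contrasting swarm marker, and several hundred in bench cages as insurance.
4. Dissect 10 to 20 females after a week. If few are inseminated, use forced mating, practised beforehand on an established strain.
5. Remove sugar for 6 to 12 hours, then offer fresh blood at 37 °C in darkness through thin Parafilm rubbed on skin. Repeat every three days, with an approved animal host as the fallback.
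6. Offer dark dishes with wet paper three days after feeding, near where females rest. If the walk-in floor is shiny, gambiae may lay on it, so aim a dim lamp at the dishes overnight. This is unproven for wild stock and other species, so check the floor for eggs. Confine reluctant females individually in tubes with damp paper.

Expect a dip around the second and third generations. Keep overlapping cohorts, since eggs store for only days, and postpone experiments until numbers rise for two successive generations.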